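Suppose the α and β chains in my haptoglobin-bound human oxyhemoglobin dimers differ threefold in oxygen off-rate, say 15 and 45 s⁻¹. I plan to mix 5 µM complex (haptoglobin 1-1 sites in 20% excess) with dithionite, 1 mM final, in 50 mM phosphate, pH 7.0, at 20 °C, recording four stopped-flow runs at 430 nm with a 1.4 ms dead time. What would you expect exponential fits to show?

The first thing I notice is that these are dimers held on haptoglobin. As dithionite empties one heme, could its partner's off-rate change? In a tetramer it could, through the R-to-T switch, but that needs the α1β2 interface, which haptoglobin covers. Bound dimers are essentially noncooperative, and with very tight binding and sites in 20% excess, you should have negligible free tetramer. Each chain should therefore release oxygen at its own rate.

So, once free oxygen is consumed, I'd expect absorbance at 430 nm to rise as two exponentials near 45 and 15 s⁻¹, with roughly equal amplitudes. The half-times are about 15 and 46 ms, and the dead time costs only about 6% of the fast phase and 2% of the slow one.

A single exponential should give a compromise of roughly 25 s⁻¹ with systematic, wavy residuals, which a second exponential should remove. Four averaged runs at this concentration should resolve a threefold difference. Record for about 400 ms to fix the endpoint.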